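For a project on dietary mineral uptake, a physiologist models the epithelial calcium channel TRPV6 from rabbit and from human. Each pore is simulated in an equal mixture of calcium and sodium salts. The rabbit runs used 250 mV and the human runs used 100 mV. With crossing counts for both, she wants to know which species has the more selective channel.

Each count is approximately rate multiplied by time, so the ratio is R = kCa(V)/kNa(V). Voltage cancels only if both rates respond proportionally. Calcium advances by knock-on while sodium must evade a calcium block, so they need not, and strong driving can erase the preference.

Her comparison therefore confounds species with voltage. She should set each field to E = V/(fLz), where f is the charge-scaling factor and Lz the box height, using one shared V of about 100 mV or less. TRPV thresholds remain uncertain, so both pores should be checked at two voltages.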